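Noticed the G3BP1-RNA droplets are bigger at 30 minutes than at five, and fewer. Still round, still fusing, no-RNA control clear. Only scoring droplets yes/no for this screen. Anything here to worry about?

No, that's normal coarsening. Droplets merge, and small ones lose material to larger ones, so you end up with fewer, bigger droplets over time. Round, fusing droplets with a clear no-RNA control are just what you want from RNA-dependent G3BP1 condensation, so carry on with the screen.

Just score every well at about the same time after adding RNA, because borderline conditions can take a while to produce anything visible. Thirty minutes is a sensible choice, as bigger droplets are easier to call. If the plate takes a long time to image, stagger the additions in the order you'll read it, and keep it covered so that evaporation doesn't push a negative well over the threshold.

Droplets also settle as they grow, so focus at or just above the bottom of the well, and check two or three fields before calling a no. A well with only a few large droplets can look empty in a single field, and on untreated glass they can spread into flat patches that are easy to miss.

Use one rule throughout, such as round droplets in at least two fields, and keep your current positive and no-RNA controls on each plate. Save an image of each well as you go, so you can revisit close calls without setting them up again.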